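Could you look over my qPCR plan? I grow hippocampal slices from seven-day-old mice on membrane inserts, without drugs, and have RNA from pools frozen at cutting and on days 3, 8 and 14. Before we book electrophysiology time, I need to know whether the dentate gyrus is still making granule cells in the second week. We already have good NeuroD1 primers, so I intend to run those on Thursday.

NeuroD1 is the customary choice because it marks differentiating progenitors in vivo, but in cultured slices its bulk mRNA can hold steady for two weeks while granule cell production drops about 90%. Run DCX instead, adding Hes5 if RNA allows. Normalize to a reference gene and express each pool relative to those frozen at cutting. Expect both transcripts to roughly halve by day 3 and later reach 20–30% of baseline, which understates the loss of new neurons. Evidence for these values is limited, so confirm with BrdU/Prox1 counts in sister slices.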